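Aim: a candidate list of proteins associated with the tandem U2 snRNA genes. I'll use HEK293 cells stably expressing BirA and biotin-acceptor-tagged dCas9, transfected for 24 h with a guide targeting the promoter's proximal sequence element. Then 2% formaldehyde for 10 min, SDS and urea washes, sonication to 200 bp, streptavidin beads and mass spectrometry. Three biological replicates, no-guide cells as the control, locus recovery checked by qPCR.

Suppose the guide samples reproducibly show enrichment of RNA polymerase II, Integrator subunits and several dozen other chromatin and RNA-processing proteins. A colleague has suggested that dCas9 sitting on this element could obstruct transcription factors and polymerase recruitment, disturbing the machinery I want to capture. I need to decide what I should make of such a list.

Besides providing a handle, dCas9 unwinds about 20 bp of DNA and covers somewhat more. On the proximal sequence element it could compete with SNAPc, so the colleague's mechanism is real. To invalidate the list, though, it would have to strip the captured fragments of their normal machinery. Those fragments are selected for carrying dCas9 and, at about 200 bp, mostly represent its immediate surroundings. Reproducible recovery of polymerase II and Integrator, the expected snRNA transcription and processing machinery, argues against wholesale exclusion. Partial obstruction remains plausible, but would mainly weaken or remove true hits.

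The guide and its delivery also have side effects. Transfection can stress cells, and guide loading changes how dCas9 binds nucleic acids, so no-guide cells are an imperfect match. This could contribute some abundant RNA-binding proteins, but is a poor explanation for Integrator and polymerase appearing together with recovery of the intended locus.

The remaining chemistry mostly adds shared background or causes losses. BirA can label little besides its acceptor tag, while streptavidin also collects endogenous biotinylated carboxylases and the beads adsorb sticky proteins, all of which appear in both arms. Formaldehyde captures neighbours, including proteins on nascent RNA, and modifies some peptides. SDS and urea remove uncrosslinked partners, and sonication separates more distant ones. These steps limit completeness and blur direct versus indirect association, but should not generate this guide-dependent pattern.

Provided qPCR confirms U2 enrichment, the list should be accepted as a credible set of candidate U2-associated proteins, with polymerase II and Integrator serving as internal positive controls. Absences, particularly of promoter-binding factors, mean little, and enrichment does not measure undisturbed occupancy. The most interesting candidates should be confirmed by ChIP-qPCR in cells without targeted dCas9. Measuring nascent U2 RNA with and without guide would size any obstruction, whereas the abundant, stable mature U2 would be an insensitive readout.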